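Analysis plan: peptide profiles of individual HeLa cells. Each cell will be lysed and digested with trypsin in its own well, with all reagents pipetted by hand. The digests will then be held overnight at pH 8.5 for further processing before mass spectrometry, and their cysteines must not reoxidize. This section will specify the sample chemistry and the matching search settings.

The overnight hold at basic pH determines the preparation. Manual single-HeLa digests injected without clean-up lose their cysteine peptides when no reducing agent is used. If they are acidified and injected directly, dithiothreitol (DTT) alone is the default remedy, checked against a DTT-free mix because results differ between labs. However, DTT does not permanently block thiols, and ours would have all night at pH 8.5 to reoxidize. We will therefore reduce and alkylate conventionally before the hold, and search with carbamidomethylation as a fixed cysteine modification.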